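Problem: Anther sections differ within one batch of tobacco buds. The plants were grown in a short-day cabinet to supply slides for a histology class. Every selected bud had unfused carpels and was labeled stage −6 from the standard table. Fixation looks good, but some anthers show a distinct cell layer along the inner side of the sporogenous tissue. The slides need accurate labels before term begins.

Likely cause: That layer is the inner tapetum. Under short days it appears roughly two days before the carpel tips fuse, so open carpels span more than one anther stage, despite the table.

Remedy: Score carpels, inner tapetum and outer tapetum separately in each bud. Count tips as fused only when sections show that their epidermises are no longer distinct. Measure pistil length, order the slides by it, and label each organ's state. Keep the conflicting buds. Evidence for the timing is limited, so use this series to check your cultivar.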